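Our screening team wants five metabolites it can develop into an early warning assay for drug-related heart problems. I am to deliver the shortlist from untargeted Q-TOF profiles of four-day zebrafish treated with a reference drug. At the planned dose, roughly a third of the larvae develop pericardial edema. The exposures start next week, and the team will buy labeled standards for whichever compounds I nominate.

A useful warning marker should move in fish that still look well. Ranking fold changes from pooled larvae cannot show that, because the top hits might come entirely from the swollen third. We could end up buying standards to detect what a microscope already shows.

The shortlist therefore depends on collecting larvae singly. I will score each, extract it alone in 500 µL of 80% isopropanol, and run 8–12 per condition with both phenotypes represented. The only pool will be a technical reference made from extra controls. This need not shrink my candidate list, as sensitive Q-TOFs can find as many quality-filtered features in one larva as in ten. That has not held in every lab, so I will verify it with one, two and ten, and reconsider if singles clearly lose coverage or relevant compounds.

After dividing by batch reference medians and then same-clutch control medians, I will favor metabolites that also shift in treated fish without edema. If those fish resemble controls, I will say so. Any nominee still needs testing for whether it predicts later damage.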